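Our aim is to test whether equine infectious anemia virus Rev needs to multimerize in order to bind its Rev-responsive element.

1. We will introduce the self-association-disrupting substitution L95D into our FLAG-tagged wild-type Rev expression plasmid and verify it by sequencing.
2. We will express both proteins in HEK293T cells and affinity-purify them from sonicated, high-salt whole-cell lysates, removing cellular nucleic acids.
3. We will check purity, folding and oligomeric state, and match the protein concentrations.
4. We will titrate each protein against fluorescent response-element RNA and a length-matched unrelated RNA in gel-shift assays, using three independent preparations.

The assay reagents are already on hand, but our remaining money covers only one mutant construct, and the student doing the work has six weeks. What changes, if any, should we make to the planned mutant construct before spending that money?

Replacing leucine 95 with aspartate removes a hydrophobic contact, but it also adds a negative charge and may weaken a helix. Either could reduce RNA binding independently of multimerization, so I first wonder whether a gentler substitution would be a better use of the single construct. Alanine would avoid the charge, but it might leave self-association intact, and then six weeks would yield no test at all. The folding and oligomeric state checks in step 3 should show whether L95D has made the intended change without gross structural damage.

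I next consider what the mutation might do inside the cell. Rev shuttles between nucleus and cytoplasm, and altered self-association could shift its distribution or lower its abundance. That would matter in an export reporter assay or a nuclear extract, and might argue for adding a localization signal. Here, sonicated, high-salt whole-cell lysates should recover protein from both compartments, and concentrations are matched afterward. An added basic localization signal would solve nothing and could itself bind RNA.

The FLAG tag is acidic and could interact with Rev's basic regions, shifting its apparent affinity. However, both proteins carry the same tag, and the wild-type titration will show whether tagged Rev binds specifically. Changing the tag only on the mutant would introduce a second difference. Cellular RNA could occupy the binding site or bridge monomers into apparent oligomers, but the outline removes it, while the unrelated RNA provides a measure of general stickiness.

What remains is a limit on interpretation that no single substitution would escape. If a monomeric mutant binds specifically, that argues strongly that prior self-association is unnecessary. If a folded mutant fails to bind, that supports a requirement, although a local effect on the RNA-binding surface remains possible.

I am fairly confident that no redesign would improve those odds within this budget. I would make L95D in the existing FLAG-tagged plasmid exactly as planned.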